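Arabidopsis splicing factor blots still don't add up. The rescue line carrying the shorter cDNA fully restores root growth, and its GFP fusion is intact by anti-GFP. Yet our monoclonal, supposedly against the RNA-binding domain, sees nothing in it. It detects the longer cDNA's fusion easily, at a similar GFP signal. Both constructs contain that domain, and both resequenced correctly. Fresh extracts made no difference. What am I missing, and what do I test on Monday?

The epitope probably isn't where you've been told it is. An immunogen labeled as one domain can extend into alternatively spliced sequence. Your rescue, sequencing and GFP signal show that the short protein is there, so the monoclonal most likely needs sequence that it lacks. Less likely, a modification such as phosphorylation masks the epitope in the short form.

1. On Monday, get the exact immunogen sequence and ask whether the epitope was ever mapped. Align all of it against both translated constructs. Any stretch present only in the long form, including its boundaries, is your likely epitope.
2. Run both extracts with and without lambda phosphatase, omitting phosphatase inhibitors and EDTA, and probe duplicate blots with the monoclonal and anti-GFP. A short band appearing after treatment points to masking. GFP-bead enrichment will also reveal any weak binding.
3. Start the decisive test by cloning both full proteins, the RNA-binding domain alone, and the long-only segment with about 15 flanking residues each side as GST fusions for E. coli. Blot crude lysates with the monoclonal and anti-GST.

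If the long-only fragment reacts, you've located the epitope, and overlapping peptides can narrow it down. If bacterial short protein reacts, suspect a modification in plants. If only the full long protein reacts, map it with truncations.

Meanwhile, use anti-GFP for the rescue line, and revisit any earlier blots that treated this monoclonal's signal as total protein. Check the other annotated isoforms' protein sequences before calling it long-specific, since any that share even part of that stretch may also react.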